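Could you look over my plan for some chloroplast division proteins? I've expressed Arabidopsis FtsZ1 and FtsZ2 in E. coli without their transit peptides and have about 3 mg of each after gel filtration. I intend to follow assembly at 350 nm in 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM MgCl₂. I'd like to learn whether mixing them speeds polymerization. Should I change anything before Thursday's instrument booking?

Your buffer is a sensible choice. Neutral conditions are a problem for Physcomitrella FtsZ1-2 and FtsZ2-1, which aggregate there and are assayed in glycine at pH 10 instead. Your proteins come from Arabidopsis and assemble in conventional buffers, so go ahead at pH 7.5.

1. Thaw the stocks on ice, give them a routine clearing spin, and measure their concentrations.
2. Prepare each isoform alone at 5 µM and a mixture containing 2.5 µM of each. Holding the total constant prevents extra protein from looking like cooperation.
3. Equilibrate at 25 °C and record a baseline for two minutes.
4. Add 1 mM GTP, mix gently, and follow the signal until it levels off. If it is weak, raise the total protein equally in all three samples.
5. Run matching controls with GDP, and repeat each condition at least three times.
6. Compare lag times and the time taken to reach half the plateau. Look at negatively stained samples as well, because bundling can increase scattering without increasing the amount of polymer.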